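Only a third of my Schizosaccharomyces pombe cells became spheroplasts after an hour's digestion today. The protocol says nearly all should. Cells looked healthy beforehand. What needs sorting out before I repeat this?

My best bet is too little effective enzyme, followed by culture age.

- Check the enzyme's type and freshness. The S. pombe wall contains alpha-glucan, so Zymolyase or lyticase alone can leave digestion incomplete. Try fresh Zymolyase 100T at 0.5 to 1 mg/ml with about 5 mg/ml Trichoderma lysing enzymes or an equivalent. Zymolyase 20T is a fifth as active by weight.
- Harvest at OD600 0.2 to 0.5 after several generations of exponential growth. Cells nearing stationary phase look healthy but resist digestion.
- Wash away the medium and digest at about 5 × 10⁷ cells/ml with gentle mixing at 30 to 37 °C. For the mixture, use 1.2 M sorbitol in citrate-phosphate buffer at pH 5.6. Zymolyase alone prefers about pH 7.5.

Check your scoring too, because cells can become fragile before rounding up. Mix a drop with an equal volume of 1% SDS, and if nearly all become ghosts, digestion went further than it looked.

Before the full repeat, split a small log-phase culture between your current enzyme, fresh enzyme and the mixture, checking every 15 minutes. If all three work, today's culture or setup was probably responsible. Otherwise, use whichever reaches 80 to 90% first. If all stall, double the enzyme and try cells grown in minimal medium with 0.5% glucose.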